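A food chemist would naturally assume that an apple polyphenol extract inhibits enzymes through its polyphenols. However, a protein comes through the extraction too, probably helped by its stability, and that fraction is also inhibitory. The fractions need separate assays.

Likewise, a cell's faster mass gain on entering mitosis looks like faster biosynthesis. The excess can instead accompany swelling, possibly as ions enter, and vanish when swelling is blocked. Each measurement awards one contributor another's share.

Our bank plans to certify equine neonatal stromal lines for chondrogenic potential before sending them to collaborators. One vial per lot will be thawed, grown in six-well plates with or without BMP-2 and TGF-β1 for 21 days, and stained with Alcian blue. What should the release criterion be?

A well's colour also has multiple sources, and treating them as one inflates it. Matrix stands where the polyphenols did, and stained cells where the protein did, so an intensity threshold could certify poor lots. Here a microscope can do the separating.

Lines that build little cartilage can be intensely blue inside their cells. Establish location before amount.

1. Stain at pH 1 and photograph coded wells in brightfield and phase contrast before any extraction.
2. Count only blue extending between and beyond cells. Leave dense clumps unresolved unless their edges show matrix.
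3. Pass lots whose extracellular staining reproducibly exceeds their uninduced controls.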